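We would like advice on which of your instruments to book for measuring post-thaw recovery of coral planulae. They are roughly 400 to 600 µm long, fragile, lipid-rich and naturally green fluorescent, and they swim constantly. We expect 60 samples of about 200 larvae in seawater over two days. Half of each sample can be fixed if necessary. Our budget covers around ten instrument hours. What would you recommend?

Book a fluorescence stereomicroscope with a camera, or a widefield microscope with a 1x to 2x objective. Short videos of live larvae give you counts, size and swimming with little handling.

Put each sample in a shallow well that fits the field of view, with 2 to 3 mm of seawater at culture temperature. Let currents settle, then record 10 to 20 seconds at about 15 frames per second in darkfield or brightfield, plus a brief GFP exposure. Five minutes per sample uses five hours, leaving one for a pilot and four for overruns and repeats. Analyse offline in Fiji with TrackMate.

Score forward swimming and normal shape against the number originally loaded, about 24 hours after thawing, with unfrozen and killed controls. Vitrified planulae can apparently break into pieces that swim like small larvae, so image a stage micrometer and compare volumes, estimated from length and width, with unfrozen siblings. If thawed swimmers are much smaller, report the volume ratio and treat the count as an upper bound on survival. Green fluorescence helps locate larvae but persists after death, and it interferes with green viability dyes.

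Avoid conventional flow cytometers, as the larvae are too large. A large-particle sorter is worthwhile only if you need sorting and can test for damage first. Confocal suits a few fixed larvae if you want to locate tissue injury, but fixation isn't needed for recovery counts. I would use the spare half for a settlement assay, which tells you more about useful recovery and costs no instrument time.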